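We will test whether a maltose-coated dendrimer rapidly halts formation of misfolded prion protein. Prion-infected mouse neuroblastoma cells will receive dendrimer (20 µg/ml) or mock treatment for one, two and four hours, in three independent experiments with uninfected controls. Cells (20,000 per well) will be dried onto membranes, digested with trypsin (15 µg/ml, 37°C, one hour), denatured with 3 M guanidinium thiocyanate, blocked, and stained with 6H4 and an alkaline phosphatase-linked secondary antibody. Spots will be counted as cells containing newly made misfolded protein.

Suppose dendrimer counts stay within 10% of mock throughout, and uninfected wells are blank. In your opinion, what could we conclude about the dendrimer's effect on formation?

I first need to ask what makes a spot. This format comes from the scrapie cell assay, in which susceptible cells are exposed to prions and passaged until the inoculum is diluted away. Protease-resistant protein then indicates new formation because the cells began without any. Your cells are already infected, so they carry a large stock before the dendrimer arrives.

Could the staining distinguish that stock from new material? Trypsin removes normal prion protein, and guanidinium exposes epitopes in the surviving aggregates. But 6H4 binds within the resistant core, which is present both in fresh, full-length molecules and in older, N-terminally trimmed ones. Blank uninfected wells show that the signal depends on infection, but say nothing about its age.

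For this not to matter, most of the stock would have to disappear within four hours. Its half-life in these cells is roughly a day, so even an immediate, complete block would leave about 90% at the last time point. Counting spots makes the assay less sensitive still, because a cell that loses a tenth of its signal will almost always remain positive. Counts within 10% of mock are what I'd expect whether formation stopped entirely or carried on normally.

I would therefore conclude nothing about formation, only that the dendrimer did not appreciably reduce the number of cells with detectable resistant protein within four hours. To test for a rapid halt, I'd use metabolic pulse-chase labelling and measure label entering the protease-resistant fraction with and without dendrimer, checking that normal prion protein synthesis is unaffected. An N-terminal antibody could also enrich for recently formed, untrimmed protein, provided you confirm that its epitope survives your trypsin step and that its signal falls with a known conversion inhibitor.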